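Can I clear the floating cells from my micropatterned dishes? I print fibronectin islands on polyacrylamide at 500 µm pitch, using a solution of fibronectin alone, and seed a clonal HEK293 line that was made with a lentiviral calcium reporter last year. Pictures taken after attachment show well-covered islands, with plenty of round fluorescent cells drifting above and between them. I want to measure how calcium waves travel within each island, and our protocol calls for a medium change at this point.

Pictures like yours arise because cells that miss the fibronectin cannot grip the gel. Go ahead and rinse gently with warm medium, then check that the islands remain covered.

Rinsing is a concern when different lentiviral vectors have been dried onto the islands, because it may move vector, or cells carrying it, between them. Those arrays are best seeded unrinsed and incubated in the same medium. You print only fibronectin, and all your cells already carry the same reporter, so there are no constructs to mix up.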